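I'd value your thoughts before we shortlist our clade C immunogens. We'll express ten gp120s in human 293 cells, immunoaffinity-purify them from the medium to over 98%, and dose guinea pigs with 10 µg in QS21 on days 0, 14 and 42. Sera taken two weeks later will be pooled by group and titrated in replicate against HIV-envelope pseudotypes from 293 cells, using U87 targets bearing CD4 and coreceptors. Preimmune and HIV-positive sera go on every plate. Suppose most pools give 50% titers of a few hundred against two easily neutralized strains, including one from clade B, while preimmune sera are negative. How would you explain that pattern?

Monomeric gp120 in QS21 readily elicits antibodies to V3 and other conserved surfaces that are exposed on easily neutralized viruses but hidden on most primary isolates. Such antibodies often cross clades, so activity against a sensitive clade B strain is unsurprising.

One alternative arises because both immunogen and virus come from 293 cells. Antibodies to contaminating human proteins could bind the viral membrane or the human U87 targets and block entry, and preimmune sera would not reveal this. However, contaminants amount to less than 200 ng per dose, probably spread over many proteins from the medium, only some of which would occur on virions. That could raise binding antibodies and some background inhibition at low dilutions, but halving infection at dilutions of several hundred in most groups would require a substantial response to the relevant surface proteins. This is much less likely than a response to the gp120 itself. A 293-produced pseudotype bearing an unrelated envelope, such as amphotropic MLV, would check it cheaply.

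The best explanation is genuine envelope-directed neutralization of sensitive, tier 1 viruses, probably largely through cross-reactive V3 antibodies. It shows that the proteins are immunogenic but does not establish breadth, so shortlisting should also weigh activity against more resistant clade C isolates.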